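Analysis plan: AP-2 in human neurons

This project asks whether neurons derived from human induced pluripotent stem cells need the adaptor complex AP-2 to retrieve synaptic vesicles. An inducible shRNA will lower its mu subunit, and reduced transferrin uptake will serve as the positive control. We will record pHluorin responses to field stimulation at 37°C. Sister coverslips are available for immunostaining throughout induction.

The positive control may fail well before retrieval does. In mouse neurons, even warm ones, a quarter of normal clathrin sustains retrieval but little transferrin uptake, and retrieval collapses near an eighth. That evidence is mixed, so we will find AP-2's thresholds ourselves. We will sample daily from 70% to at least 90% loss, measuring residual protein as background-subtracted staining relative to untransduced neighbors. Uptake and normalized initial retrieval slope will each be plotted against it. Unchanged retrieval will be reported only as tolerance of the depletion reached.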